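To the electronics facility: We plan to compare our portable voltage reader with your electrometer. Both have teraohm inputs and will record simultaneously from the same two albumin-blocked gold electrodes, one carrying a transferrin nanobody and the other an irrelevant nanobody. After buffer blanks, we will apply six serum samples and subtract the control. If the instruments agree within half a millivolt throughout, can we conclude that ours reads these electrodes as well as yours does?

The usual concern is that two meters will load the electrodes, but teraohm inputs draw too little current for that to matter.

Your subtraction also caught my eye, since a reference that reacts to the sample can manufacture a response. Nanobody controls can rise in potential after contact with proteins that wash off, even when albumin-blocked and steady in buffer. That misleads anyone who interprets the difference as target binding, and is the reason for conditioning such electrodes overnight in 10 nM lysozyme.

Your conclusion makes no such interpretation. Serum may well move the control, but both instruments see the same electrode at the same moment, so both should report that movement. Its origin cannot alter whether they agree.

Run the comparison as planned, with no conditioning. Agreement would show that your reader matches ours to half a millivolt over the range covered.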